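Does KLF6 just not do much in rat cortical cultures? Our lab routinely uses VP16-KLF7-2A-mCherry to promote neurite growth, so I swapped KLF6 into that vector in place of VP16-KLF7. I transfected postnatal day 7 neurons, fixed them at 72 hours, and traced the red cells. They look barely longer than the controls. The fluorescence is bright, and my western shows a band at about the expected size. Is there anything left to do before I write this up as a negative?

Data like these can arise when an active gene is expressed in a form that weakens it. Your swap created KLF6-2A-mCherry, which can lose most of KLF6's effect on neurite growth, perhaps two thirds. What remains is easily lost in culture variation. VP16-KLF7 tolerates the design, but its relatives need not.

The reason is unknown. The 2A peptide leaves about 20 residues on the upstream protein, and incomplete separation or lower expression could also contribute. Neither red cells nor a plausible band proves full activity.

**Repeat the experiment with untagged KLF6 and a separate reporter plasmid.**

1. Put wildtype KLF6, including its stop codon, in a CMV vector. It does not need VP16. Put EBFP in the same backbone as your control.
2. Mix one part EGFP plasmid with four parts KLF6 or control plasmid, for example 0.5 µg with 2 µg, and keep total DNA equal. Expect roughly nine in ten green cells or more to express both, so reporter-only cells cost you far less than the linker can.
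3. Stay with day 7 neurons, since higher baseline growth in younger ones can obscure the effect.
4. Fix after two to three days. Confirm by immunostaining that green neurons have elevated KLF6, and change the ratio if many do not.
5. Trace βIII-tubulin in at least 200 green neurons per condition, and compare culture means from three or more litters.

The evidence for this penalty is thin and covers only this arrangement, so its size is approximate, and I cannot say whether IRES or reporter-first versions do better. You can check your own vector by running it alongside the new conditions. From the mean lengths, calculate retained activity as (linked − control)/(untagged − control), and keep the vector only if the answer is near one.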